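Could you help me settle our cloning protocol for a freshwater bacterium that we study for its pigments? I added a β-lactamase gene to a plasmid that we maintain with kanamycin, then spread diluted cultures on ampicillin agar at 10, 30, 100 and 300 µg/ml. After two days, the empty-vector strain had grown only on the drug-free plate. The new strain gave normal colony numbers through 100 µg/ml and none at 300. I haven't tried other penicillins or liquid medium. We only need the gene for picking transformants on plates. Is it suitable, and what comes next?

It looks suitable, and you can go ahead with ampicillin.

I would ask for carbenicillin, closely spaced doses and a broth titration if your two strains had stopped growing at the same concentration. A gene can look useless with one drug on agar and still work with a relative or in liquid, and wide steps can jump over a narrow selection window. But your control is already inhibited at 10 µg/ml, while the marked strain plates normally at 100. That is a window of at least tenfold with the first drug you tried. The empty plate at 300 simply shows that protection has an upper limit.

1. Pour fresh plates of the same agar with 30 µg/ml ampicillin, adding the drug once the agar has cooled to about 50 °C. This dose leaves about a threefold margin on either side.

2. Transform one aliquot of cells with the plasmid, and take another through the same procedure without DNA. Give both your usual drug-free recovery.

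3. Spread both on the ampicillin plates, using dilutions that will give separate colonies. Put some of the transformation on kanamycin to confirm DNA uptake, and some of each aliquot on plain agar to confirm survival.

4. Read the plates at two days, as before. The no-DNA ampicillin plate should be clear. Pick large, isolated colonies and avoid any tiny satellites, which can appear where resistant cells have destroyed the drug.

5. Restreak several colonies on ampicillin and confirm the plasmid by PCR. Continue using kanamycin for routine maintenance.

6. Record the gene as usable with ampicillin on this agar, along with the dose and incubation time.

If those controls behave, make this your standard protocol. There is no need to order another antibiotic or refine the titration.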